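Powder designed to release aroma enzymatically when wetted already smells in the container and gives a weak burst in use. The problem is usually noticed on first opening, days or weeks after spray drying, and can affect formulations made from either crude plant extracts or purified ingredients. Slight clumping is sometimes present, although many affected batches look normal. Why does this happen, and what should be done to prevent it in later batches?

The enzyme is almost certainly acting early, using up precursor before you wet the powder. Moisture during storage is the likeliest cause, and can be sufficient without visible clumping.

1. Damp powder lets enzyme and precursor move and react. Aim for a water activity around 0.2 or below, vacuum drying at 30 to 40 °C if needed, and pack promptly in foil laminate with desiccant. Maltodextrin of about DE 10 resists softening better than sugar-rich carriers.

2. Reaction in the liquid feed or droplets creates aroma that is trapped during drying and leaks out later. Keep the components separate and cold until just before the nozzle. With a three-fluid nozzle, start with precursor in the inner channel and enzyme in the outer, since a small precursor probably diffuses into the core, where enzyme would stay wet and active longest. The benefit may depend on the pair, so test both arrangements.

3. Crude precursor extracts may contain their own enzyme. Heat them first, starting with 90 °C for five minutes if the precursor tolerates it.

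To distinguish these, measure precursor in fresh feed, feed at the end of the run, new powder, and powder stored for two weeks with and without desiccant. Extract under conditions that stop the enzyme, such as hot aqueous methanol, or the test itself will consume precursor. The stage where it falls is the one to fix. If plenty remains and fresh enzyme restores the burst, activity has also been lost, so add trehalose to protect it.

If the problem continues, dry the enzyme and precursor separately and blend them. Redrying affected batches will not restore spent precursor.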